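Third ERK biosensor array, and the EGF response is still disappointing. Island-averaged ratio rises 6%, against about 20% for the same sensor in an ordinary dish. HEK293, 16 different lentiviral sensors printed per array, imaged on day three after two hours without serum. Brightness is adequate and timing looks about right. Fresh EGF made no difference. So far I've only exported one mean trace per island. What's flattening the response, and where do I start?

My best bet is that the island average mixes responding cells with cells that cannot report. Start by segmenting your existing images, subtracting background in each channel, and plotting each cell's response alongside its donor and acceptor brightness.

- If some cells show mostly one fluorophore, suspect recombination. Similar CFP and YFP sequences recombine during lentiviral reverse transcription, leaving bright but useless sensors. Exclude those cells, then switch to a codon-diversified pair. This is especially likely if your dish control was transfected.
- If island edges respond better than centres, crowding is likely. Seed half as many cells or image a day earlier.
- If all cells start high and rise little, basal ERK is probably elevated. Compare two hours of starvation with six. A large fall with a MEK inhibitor, such as 1 µM PD0325901, supports this.
- If background subtraction restores the response, the problem was optical. Use cell masks and phenol red-free medium.
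- If responses are staggered, improve mixing by adding EGF in a larger, prewarmed volume.

Next time, run an ordinary dish transduced with the same virus alongside, using 50 to 100 ng/mL EGF followed by the inhibitor. If both are flat, suspect the vector. If only the array is, and lower density does not help, print that sensor alone to test for carryover from neighbouring spots. Rinsing just before or after seeding can increase carryover, possibly by moving vector or loose cells. If you rinse and your gaps are cell-repellent, try an unrinsed dish and compare fluorescent cells on vector-free islands.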